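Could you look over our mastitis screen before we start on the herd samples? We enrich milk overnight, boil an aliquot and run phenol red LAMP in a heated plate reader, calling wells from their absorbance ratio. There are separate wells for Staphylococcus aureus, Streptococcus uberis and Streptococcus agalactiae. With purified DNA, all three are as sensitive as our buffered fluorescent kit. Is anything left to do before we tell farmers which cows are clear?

Yes, you need a detection limit in milk for each of the three primer sets. Your reader measures colour precisely, but that colour still depends on acid accumulating. A weak reaction in milk extract can make DNA while the ratio stays negative. This may affect just one set, even though all three perform well on purified DNA.

1. Spike replicate portions of target-free milk with each organism in tenfold steps from 1 to 10,000 CFU. Enrich and boil as usual.
2. Record the absorbance calls, then run those same reactions on a gel, away from your setup bench.
3. Test the same extracts with the buffered kit.
4. Flag any organism that needs a larger inoculum to be detected by absorbance. A ladder from a negative well means the indicator missed product. Detection by the buffered kit alone suggests poorer amplification in the dye mix.

Until a set passes, repeat its negatives with the buffered kit before clearing a cow. Sets that match the kit in milk can then be read by absorbance alone.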